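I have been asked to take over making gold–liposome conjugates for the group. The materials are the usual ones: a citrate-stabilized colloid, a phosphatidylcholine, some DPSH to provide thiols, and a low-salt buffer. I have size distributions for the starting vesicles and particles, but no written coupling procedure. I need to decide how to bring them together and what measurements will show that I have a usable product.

I should get the vesicles' zeta potential above zero before they meet any gold. It is tempting to trust sulfur's affinity for the metal, but that only operates on contact. Every DPSH also brings a negative phosphate, which will hold citrate particles away in this buffer.

If I am free to choose lipids, I will use about 65 parts DOPC, 25 parts DOTAP and 10 parts DPSH by mass. Once that reads positive, 100 µL at 3 mg/mL goes into 220 µL of colloid, roughly 1 mM in gold atoms, for two hours of stirring at room temperature.

Otherwise, I will bring 9 mg/mL vesicles to a positive reading with 1 M HCl, feed them in at the same ratio in 50 µL portions three minutes apart, stir for two hours, and dialyze overnight in cold Tris. I must check the final pH and keep acid out of the gold stock.

I want a larger Z-average with one narrow peak. Since DOTAP itself can hold gold, any covalent claim will also need a thiol-free control.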